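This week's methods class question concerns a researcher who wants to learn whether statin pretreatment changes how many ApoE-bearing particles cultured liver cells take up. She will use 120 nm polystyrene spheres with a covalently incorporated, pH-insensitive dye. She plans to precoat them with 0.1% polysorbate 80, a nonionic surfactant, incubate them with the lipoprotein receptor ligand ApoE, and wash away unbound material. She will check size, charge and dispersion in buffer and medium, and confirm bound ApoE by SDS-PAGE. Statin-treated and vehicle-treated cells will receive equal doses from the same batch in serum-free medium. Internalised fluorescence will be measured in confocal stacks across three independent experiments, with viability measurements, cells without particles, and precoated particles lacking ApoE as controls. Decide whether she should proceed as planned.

Let's start with what the spheres are carrying when they reach the cells. They meet polysorbate first, and surfactants often keep proteins off surfaces, so my first worry is that ApoE never sticks. But polysorbate 80 coatings are known to favour ApoE adsorption, which is background knowledge about this material, and her gel will show whether the protein survived washing anyway.

The wash might also remove enough surfactant to let the spheres clump, changing how quickly they settle onto the cells. She is checking size and dispersion in the medium itself, so she would see that. Could leftover surfactant damage membranes? Most free surfactant leaves in the wash, both groups receive the same batch, and she measures viability.

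Next the particles enter the medium, where serum proteins could displace ApoE or lipoproteins could compete for its receptors, except that there is no serum. Liver cells do secrete their own ApoE, and some might land on the control spheres. That could narrow the gap between the two particle types, but it would not invalidate the comparison of statin with vehicle for spheres already loaded with it.

At the cell surface, a statin could increase LDL receptor numbers, or alter endocytosis more generally. Either would be a real answer to her question, which is whether uptake changes, and the particles lacking ApoE will help show how general the effect is. She has not proposed to prove which receptor is responsible.

Once inside, the spheres reach acidic compartments. If the statin changed their acidity or the cell's lipid stores, a pH-sensitive or leaky dye could change the signal without any change in particle number. Her dye is pH-insensitive and covalently held, and polystyrene is not digested, so fluorescence should track the amount inside. She cannot resolve individual 120 nm spheres in a cluster, but summed intensity serves for a relative comparison. The stacks separate interior signal from surface signal reasonably well, and cells without particles supply the background.

None of these objections holds up, and I'm fairly confident in the design. She should proceed as planned.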